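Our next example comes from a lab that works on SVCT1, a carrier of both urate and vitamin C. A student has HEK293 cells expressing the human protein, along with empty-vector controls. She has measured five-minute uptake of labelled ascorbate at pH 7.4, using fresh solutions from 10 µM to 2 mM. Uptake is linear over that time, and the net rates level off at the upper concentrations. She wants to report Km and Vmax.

Counts like these arise because cells accumulate label through both the introduced carrier and their own background routes. As the concentration rises, the carrier approaches full occupancy, and its contribution flattens out.

When would we need to change the buffer to see that plateau? We would need to with urate, which saturates SVCT1 only at millimolar levels that are hard to dissolve at neutral pH. There we would use pH 10, after a tracer check, because brief urate uptake by SVCT1 stays roughly unchanged despite dianion formation.

But look at her substrate. Ascorbate dissolves easily across this entire range, and she already has her plateau. She would gain nothing from alkali, which also speeds ascorbate oxidation, and a pH profile for urate cannot be assumed to hold for another substrate.

So she proceeds in the ordinary way. She converts counts to picomoles per milligram of protein per minute, subtracts the empty-vector rate at each concentration, and fits v = Vmax × S/(Km + S). She reports both constants at pH 7.4, with confidence intervals.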